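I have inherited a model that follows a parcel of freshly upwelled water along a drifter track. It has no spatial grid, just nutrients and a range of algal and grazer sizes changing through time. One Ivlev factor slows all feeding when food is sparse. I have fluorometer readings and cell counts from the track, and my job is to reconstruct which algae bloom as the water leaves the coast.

My first move is to make feeding thresholds grow with grazer volume: T = 0.012·V^0.27 mmol C/m³, for V in µm³. I will total each grazer's preference-weighted prey as F and use max(F − T, 0) in both its saturation and Ivlev terms.

Following a parcel does not change the competition. The common Ivlev factor alone could shelter tiny nutrient specialists enough to suppress the diatom bloom, and fluorescence would not tell me who won. I cannot treat the exponent as established, so I will check both versions against the counted succession.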